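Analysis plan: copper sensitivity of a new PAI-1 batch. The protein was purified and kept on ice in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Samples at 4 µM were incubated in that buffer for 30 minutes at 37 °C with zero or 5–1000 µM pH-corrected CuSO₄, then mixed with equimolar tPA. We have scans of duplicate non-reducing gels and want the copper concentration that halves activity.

The incubations contained 100 mM ammonium sulfate, a level at which PAI-1 responds readily to copper. Salt becomes a problem when a stabilising 250 mM buffer is carried into the reaction, which pushes the 30-minute midpoint from roughly 150 µM copper to beyond 1000 µM. This batch was never in such a buffer, so the standard analysis applies and no further incubations are needed.

We will measure the PAI-1–tPA complex band in each lane and subtract the local background. Each value will be divided by that of the incubated copper-free sample on the same gel. This accounts for spontaneous latency, which removes about a quarter of the activity during the incubation.

We will then plot the remaining fraction against log copper concentration and interpolate between the doses on either side of 0.5. Both duplicate estimates will be reported with their mean. The figure of 150 µM is only a rough guide, so our own curve will set the value. Because the midpoint depends on conditions, we will state the time, temperature, buffer and protein concentration beside it.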